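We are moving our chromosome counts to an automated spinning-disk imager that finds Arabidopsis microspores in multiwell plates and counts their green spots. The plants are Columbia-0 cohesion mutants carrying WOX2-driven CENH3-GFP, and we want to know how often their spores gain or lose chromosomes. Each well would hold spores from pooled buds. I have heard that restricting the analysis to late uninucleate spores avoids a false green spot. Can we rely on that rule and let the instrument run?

It is a workable rule, but laboratories have had differing results, so it needs testing on your imager.

Without it, your software will count the plant's own fluorescence. Meiocytes, tetrad spores and newly released microspores typically contain one bright green dot with no transgene present. That dot disappears at the mid-uninucleate stage, and your reporter becomes visible only at the late uninucleate stage. A normal young spore can therefore be logged as having one chromosome, and a well rich in young buds will suggest massive loss.

1. Grow nontransgenic Columbia-0 and a normal diploid reporter line beside the mutants.
2. Plate buds separately, covering tetrads through binucleate spores, and confirm the stages by eye.
3. Image both controls with the same laser power, exposure and spot threshold. Collect z-stacks through entire nuclei.
4. Find a stage at which nontransgenic spores have no dot, most reporter nuclei have five, and none have more. Try late uninucleate spores first. Counting becomes harder once there are two or three nuclei, perhaps owing to tighter condensation of the generative and sperm nuclei.
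5. At that stage, score three replicates of at least 100 spores per genotype, and compare the mutant distribution with the diploid one.
6. Follow up any excess of low counts with meiosis II spreads, or look for micronuclei in tetrads.

Even correctly staged spores give estimates that run low. Expect roughly one normal spore in seven to fall short of five dots, most likely through overlapping centromeres or incomplete reporter loading. The software must not label every four-dot spore aneuploid.

Run the control plate first. If a stage passes, fix the settings and automate the counts at that stage alone. If none does, adjust the imaging and retest, or count the mutants by spreads.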